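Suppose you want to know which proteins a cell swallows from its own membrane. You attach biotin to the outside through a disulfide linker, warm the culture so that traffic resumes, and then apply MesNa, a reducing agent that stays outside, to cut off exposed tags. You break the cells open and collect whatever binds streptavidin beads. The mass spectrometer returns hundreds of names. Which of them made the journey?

You can't tell yet, because some exposed tags escape cutting, and the beads collect those too. Call the surviving fraction r and the internalized fraction f. The false share of your signal is r(1 − f)/[f + r(1 − f)]. When little goes in, a tiny remainder counts: set both to 2%, and you get about half.

So measure first. HeLa cells retain about 2% in some hands and less than 0.1% in others, and uptake is variable as well. Fix and permeabilize samples, stain with fluorescent streptavidin, and run flow cytometry. Unstripped cells define the total. Never-warmed, stripped cells give r, and the extra signal in warmed, stripped cells estimates f. Confirm r on a nonreducing blot against dilutions of unstripped lysate.

Now for the preparation, which stays at 0–4 °C and uses PBS containing calcium and magnesium. Chill for ten minutes. Strip three times in darkness, 10–20 minutes each, with fresh 300 mM MesNa in 50 mM Tris pH 8.6, 100 mM NaCl, 1 mM EDTA and 0.2% BSA. Rinse, quench for ten minutes in darkness with 5 mg/mL iodoacetamide, and wash.

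Here is the crucial move if your false share matters. Give the intact cells 25–50 µg/mL free streptavidin in PBS with 1% BSA for thirty minutes. It covers outside biotin while the membrane protects everything within. Wash five times, or the excess will cover your real signal upon lysis.

Lyse for twenty minutes in reductant-free RIPA, spin at 18,000 × g for ten, and dilute 1:4 in PBS with protease inhibitors. Capture on streptavidin beads, wash with detergent and high salt, and elute with 150 mM MesNa in PBS with 0.1% Triton X-100. Carry never-warmed cells through everything, subtract their peak areas peptide by peptide, and doubt anything near that background.

Results across labs are mixed, and support for blocking is thin. Titrate until your cold control looks unlabeled while warmed cells keep their internal staining. Even then, you will miss proteins that were recycled or degraded.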